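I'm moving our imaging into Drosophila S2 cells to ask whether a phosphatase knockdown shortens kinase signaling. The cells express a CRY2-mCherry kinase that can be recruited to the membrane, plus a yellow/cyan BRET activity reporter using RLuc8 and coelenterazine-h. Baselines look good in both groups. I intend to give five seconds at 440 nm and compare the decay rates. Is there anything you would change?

Those decay rates could partly measure luciferase recovery. Illumination at 440 nm can reversibly reduce donor emission, lifting yellow/cyan for as long as two minutes even without kinase activity. Trigger CRY2 with 100 ms at 490 nm instead, filtering out the shorter blue wavelengths. Try roughly 55 µW/cm², then settle on the weakest dose that dependably relocates mCherry. Support for this comes from HeLa cells, so first flash S2 cells that have reporter and substrate but lack CRY2. Compare knockdown decay rates once that control holds steady.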